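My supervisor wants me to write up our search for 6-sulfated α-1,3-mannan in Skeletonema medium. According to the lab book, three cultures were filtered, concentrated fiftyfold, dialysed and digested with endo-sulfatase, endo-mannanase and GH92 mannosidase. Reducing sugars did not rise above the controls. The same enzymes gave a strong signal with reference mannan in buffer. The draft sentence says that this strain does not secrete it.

The positive control was in buffer, while the samples were only concentrated and dialysed. Active enzymes can fail outright amid diatom exudate, so this result is inconclusive. I will enrich the mannan by anion exchange, trying a 1.35 M NaCl wash and 2.5 M elution, locate it by acid hydrolysis, desalt and redigest. The reducing-sugar readout stays, since it detects the mannose-6-sulfate released. Evidence on this inhibition is sparse, so I will spike mannan into eluate and buffer, and require comparable gains before writing "not detected".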